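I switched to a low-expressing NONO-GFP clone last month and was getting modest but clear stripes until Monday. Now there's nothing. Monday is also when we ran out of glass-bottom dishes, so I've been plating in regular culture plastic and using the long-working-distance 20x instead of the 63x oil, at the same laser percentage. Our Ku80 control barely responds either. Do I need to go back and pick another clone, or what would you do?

Keep your clone. With Ku80 failing too, you're almost certainly making too little damage. The long-working-distance 20x has a much lower numerical aperture, so the same laser percentage is spread over a larger spot. Thick plastic degrades the focus further and adds background, and the lens collects less light, all of which hides a modest NONO stripe.

Here is what I'd do:

1. Get back onto glass and the 63x oil. Borrow dishes, or grow cells on #1.5 coverslips and mount them in a live-cell chamber. Chambered coverglass or oil-compatible imaging polymer also works. The 63x can't focus through ordinary culture plastic.

2. Reload the settings from a file that worked, including zoom, dwell time, iterations and stripe size. Keep any Hoechst or BrdU treatment the same as before.

3. Test Ku80 first. Clear stripes within seconds tell you the system is back, and you can move on to NONO. Image every second or two from the start, because its recruitment is early and brief.

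4. If Ku80 is still weak on glass, fix about 10 minutes after firing and stain for gamma-H2AX. A weak or absent stripe means you should make fresh sensitizer, if you use it, and ask the facility to check laser output and alignment.

5. Only if Ku80 recovers and NONO doesn't would I look at the cells. Compare their brightness with last month's and thaw an early vial before picking anything new.

If you have no coverslip chamber, cut a hole in a 35 mm dish and seal a coverslip underneath with Sylgard 184. Cure it fully, sterilize with 70% ethanol and check for leaks before plating.

If you're stuck with plastic this week, set the 20x correction collar, if it has one, to the dish thickness (about 1 mm) and raise power and iterations until Ku80 responds. NONO may still be too faint, and those data can't be pooled with your earlier runs. Don't count anything since Monday as a negative result.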